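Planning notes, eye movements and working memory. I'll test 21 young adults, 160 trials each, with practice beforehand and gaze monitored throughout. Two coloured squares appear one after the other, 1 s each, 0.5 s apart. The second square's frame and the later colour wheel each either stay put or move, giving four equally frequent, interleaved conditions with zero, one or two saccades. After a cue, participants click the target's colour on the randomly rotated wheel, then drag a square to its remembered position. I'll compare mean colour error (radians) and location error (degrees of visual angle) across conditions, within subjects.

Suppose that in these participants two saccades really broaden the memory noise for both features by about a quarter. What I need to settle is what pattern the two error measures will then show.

Both mean absolute errors should be higher with two saccades than with none, by up to about a quarter. The one-saccade conditions should fall between them if the cost accumulates, though my assumption doesn't require that.

Absolute error scales with the width of the response distribution. As rough illustrations, 0.30 radians would become at most about 0.38, and 1.0 degree about 1.25. The colour wheel's wraparound barely matters at that spread. Motor noise, guesses and reports of the wrong square will dilute the proportional rise if they stay constant, but two well-viewed items should leave most responses driven by memory of the target.

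Forty trials per condition should be enough. For roughly normal errors, each person's condition mean is uncertain by about 12%, giving a standard error near 4% for the difference across 21 people, before individual variation in the effect. Interleaving spreads practice and fatigue evenly.

I'll test each measure within subjects and express the costs as percentages, since the units differ. I expect both to rise, though not necessarily equally.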